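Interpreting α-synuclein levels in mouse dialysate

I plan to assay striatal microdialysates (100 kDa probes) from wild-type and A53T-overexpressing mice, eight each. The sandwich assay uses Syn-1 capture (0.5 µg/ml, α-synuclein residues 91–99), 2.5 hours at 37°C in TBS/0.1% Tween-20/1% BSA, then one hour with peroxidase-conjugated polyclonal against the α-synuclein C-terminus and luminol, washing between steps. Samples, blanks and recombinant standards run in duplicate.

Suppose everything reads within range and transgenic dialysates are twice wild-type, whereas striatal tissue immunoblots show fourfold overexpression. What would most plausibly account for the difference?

Suppose the true dialysate ratio were fourfold and we measured twofold despite good blanks and standards. What could those controls have missed? Buffer blanks contain no brain material, so we might suspect background from the dialysate. If we call the wild-type signal S and the background B, then (4S + B)/(S + B) = 2 requires B = 2S. Two-thirds of the wild-type reading would have to be spurious. That is unlikely when a cross-reactant must bind both Syn-1 and a C-terminal antibody, with blocking and washing, and the membrane largely excludes immunoglobulins and other large interferents.

Standards of a single species would also miss unequal detection of mouse and human protein. The Syn-1 epitope is shared, but the C-termini differ somewhat. With one part mouse protein and three parts human, we would need the human form to read at one-third efficiency. That is a large penalty for a polyclonal against a mostly conserved region, and an antibody favouring the human sequence would push the ratio upwards. Comparing mouse and human A53T standards would settle it, but it isn't our leading explanation.

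Now let's draw what each method samples. The blot measures extracted tissue protein, overwhelmingly intracellular and concentrated in terminals. The probe samples a tiny, soluble extracellular pool whose level depends on release, uptake and degradation. Protein that is retained in cells, bound to membranes or assembled into large species contributes little to it. Low probe recovery alone cancels from the ratio if it is similar in both genotypes.

Most plausibly, then, the difference is real: freely diffusible extracellular α-synuclein rises about twofold while the tissue pool rises fourfold, because the two need not scale together. Intracellular retention of much of the excess is a reasonable explanation, although these measurements cannot separate lower fractional release from faster clearance or a shift into forms the probe recovers poorly.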